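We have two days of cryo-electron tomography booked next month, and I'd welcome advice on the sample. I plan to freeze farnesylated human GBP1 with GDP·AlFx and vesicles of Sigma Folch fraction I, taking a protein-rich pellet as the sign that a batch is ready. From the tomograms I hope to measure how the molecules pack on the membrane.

Make your vesicles from Avanti brain polar lipid. GBP1 coats those, while with Folch it mainly assembles into unattached polymers. These give a rich pellet too, so you could spend both days imaging bare membranes. Experience with the extracts differs from lab to lab, so screen your preparation by negative stain, together with activated protein without vesicles. Loose or stacked discs of about 60 nm are polymers. Freeze the preparation whose vesicles are outlined by a protein layer some 30 nm deep.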